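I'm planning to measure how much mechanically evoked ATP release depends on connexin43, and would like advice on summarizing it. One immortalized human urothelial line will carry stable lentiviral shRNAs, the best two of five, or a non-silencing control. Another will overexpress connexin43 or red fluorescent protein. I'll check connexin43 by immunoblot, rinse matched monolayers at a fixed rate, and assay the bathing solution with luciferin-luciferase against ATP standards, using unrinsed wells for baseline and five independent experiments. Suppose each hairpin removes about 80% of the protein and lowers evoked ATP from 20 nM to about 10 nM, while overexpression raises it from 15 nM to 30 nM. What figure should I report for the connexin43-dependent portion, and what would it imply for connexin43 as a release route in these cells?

Luciferase calibration is simplest in clean solutions, where ATP is stable and has no other source. A urothelial monolayer has surface nucleotidases and contains millimolar ATP, so degradation could lower the reading and a little cell damage could raise it. However, proportional losses cancel between matched cultures, and a shared background of damage would dilute the apparent connexin43 contribution. To explain these results, both hairpins would have to halve damage or ATP recovery while overexpression doubled it. That is unlikely with matched monolayers and a fixed rinse.

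Converting a knockdown into a pathway fraction works best for a protein whose output is proportional to its abundance. Connexin43 need not behave that way, because an immunoblot counts intracellular and junctional protein as well as surface hemichannels. The observed reduction is (20 − 10)/20, or 50%. Dividing by the 80% depletion gives roughly 63%, but this assumes linearity and changes the broad conclusion very little.

The same reasoning treats cells as independent sources, whereas these cells can be coupled by gap junctions. Connexin43 could therefore promote release through another route by spreading a signal. Rinsing stimulates the whole monolayer directly, which makes such spread less important than it would be after prodding one cell, although an indirect contribution remains possible.

The figure to report is about 50% of baseline-subtracted, mechanically evoked ATP release, at about 80% knockdown, with each hairpin shown against the non-silencing control. Residual protein makes this a somewhat conservative estimate of dependence. The twofold rise on overexpression should be reported separately against its own 15 nM control. Together, the results establish connexin43 as a major contributor and are consistent with release through its hemichannels, without proving that ATP crosses that pore. The remaining half probably reflects other routes plus residual connexin43.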